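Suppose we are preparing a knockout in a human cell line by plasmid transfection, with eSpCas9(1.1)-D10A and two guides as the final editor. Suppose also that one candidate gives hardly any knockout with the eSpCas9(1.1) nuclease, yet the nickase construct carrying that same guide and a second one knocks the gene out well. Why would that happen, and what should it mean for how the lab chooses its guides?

This is a real effect, established at a few targets in plasmid-transfected human lines. A guide that performs poorly with a high-specificity nuclease can work with the matching D10A nickase when a partner nicks the other strand. Advancing only the nuclease winners therefore throws away usable guides.

The cause has not been settled. Unusual spacers might mainly impair RuvC, the domain that D10A already disables, or a strong partner might make up for the weak guide.

1. Keep poor cutters, including those with spacers of 17 to 21 nt. A weak 21-nt guide can belong to the best pair, and a 17-nt guide at background with the nuclease can still support paired knockout.
2. Replace guides that are not expressed or lack their target or PAM, because the nickase needs these too.
3. Give each weak guide a partner that cuts well with the nuclease. Good cutting shows that the partner is expressed and engages its target, and you cannot count on two weak guides together.
4. Put the guides on opposite strands, with PAMs facing outward, up to about 100 bp apart. Practical experience supports this layout.
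5. Use eSpCas9(1.1)-D10A for specificity, although some off-target cutting can remain. For a 17-nt guide, use Sniper-Cas9-D10A, which tolerates the truncation better but is less specific with full-length guides.
6. Measure each pair's knockout with the nickase you will edit with. This step matters most, because single-guide nuclease scores can miss good pairs.
7. At constant total DNA, include the weak guide with nuclease, each guide alone with nickase, a non-targeting control and a working pair. Clearly beating the nuclease result and both single nicks demonstrates rescue, though not its mechanism.
8. If a pair fails, try another partner, Sniper-Cas9-D10A or ordinary D10A before redesigning. If the working pair also fails, fix the assay first, since the negatives are uninformative.
9. Rank the successful pairs by knockout and use the best.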